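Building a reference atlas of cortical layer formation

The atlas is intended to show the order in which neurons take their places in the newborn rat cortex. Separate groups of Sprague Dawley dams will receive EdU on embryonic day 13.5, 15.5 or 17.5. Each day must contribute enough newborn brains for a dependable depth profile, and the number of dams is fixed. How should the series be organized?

1. Give each dam one 25 mg/kg injection. Higher EdU doses, including the 50 mg/kg customary for BrdU, reduce litters and can leave time points short of brains.
2. Check the first two or three litters against untreated birth counts, and stain a pup from each, to catch trouble early.
3. Tackle faint labeling through detection first, because extra EdU costs pups.
4. Confirm that later injections label more superficial cells, which shows that labeling tracks birth order. If nuclei are countable and litters are normal, finish the atlas at 25 mg/kg.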